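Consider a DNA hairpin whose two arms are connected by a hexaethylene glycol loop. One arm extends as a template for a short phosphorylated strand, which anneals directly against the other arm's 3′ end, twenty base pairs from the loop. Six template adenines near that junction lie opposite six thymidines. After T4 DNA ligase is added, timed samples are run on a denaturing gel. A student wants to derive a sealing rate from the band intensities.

Product forms only when the ends meet. If a tether must bridge unpaired template bases, meeting depends on its reach. Hexaethylene glycol's typical 19 Å suits two bases, while six stacked adenines need about 29 Å and ligate far worse than thymidines, which probably loop out.

Here the adenines are paired and the linker only caps the distant end, so this is an ordinary nick needing no redesign. With excess ligase and one limiting step, unsealed substrate disappears in proportion to what remains. Integrating gives F(t) = A[1 − exp(−kt)]. Fit the ligated fraction F for plateau A and rate k, as usual.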